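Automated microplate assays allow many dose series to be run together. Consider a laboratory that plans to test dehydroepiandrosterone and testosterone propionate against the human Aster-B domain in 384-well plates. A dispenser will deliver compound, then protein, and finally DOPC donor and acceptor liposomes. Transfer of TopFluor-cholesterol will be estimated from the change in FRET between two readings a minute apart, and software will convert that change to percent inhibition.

A dispensing sequence also determines which reagents incubate together. Here the protein waits in steroid solution until the liposomes arrive. Aster-B premixed with an excess of either compound stalls before accelerating steeply, and higher doses prolong the stall. Two early readings may both fall within it. The software would then report strong inhibition for a well that transfers sterol briskly a few minutes later, and the two points would give no warning.

The most important correction is to reprogram the sequence. Dispense compound and liposomes, mix, allow two minutes, and inject protein last. This nearly eliminates the lag. Suitable starting amounts are 8 µM lipid for each liposome population and 125 nM protein, with TopFluor-cholesterol and rhodamine lipid each making up 0.5% of the donors. Every group of wells should include vehicle and protein-free controls at the same solvent concentration.

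The second correction is to record a time course. Read each well before injection, then every ten seconds for at least ten minutes, extending the run for wells that remain stalled or are still accelerating. If the reader cannot cycle through a plate that quickly, start and read smaller blocks of wells.

Divide each trace by its reading before injection, and view the curves before allowing automatic fitting. Sensitized rhodamine emission should decline. For a well with no lag, subtract the matching protein-free slope from the initial slope to obtain v, and calculate

percent inhibition = 100 × [1 − v(compound)/v(vehicle)].

For a lagging well, export the steepest slope and the lag as separate values. The lag runs from injection to the point where the steepest tangent crosses the baseline.

Sustained inhibition is incomplete in either order, so dose curves should not be forced to reach 100%. The laboratory should program protein as the final addition and compare both steroids at one lipid concentration.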